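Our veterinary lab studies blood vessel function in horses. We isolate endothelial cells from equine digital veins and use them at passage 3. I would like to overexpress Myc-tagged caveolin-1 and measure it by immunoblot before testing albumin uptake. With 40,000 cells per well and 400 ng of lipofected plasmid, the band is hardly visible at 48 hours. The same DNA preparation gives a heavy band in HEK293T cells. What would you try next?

The telling detail is that your plasmid works in HEK293T cells, which lack effective cGAS–STING DNA sensing. Primary endothelium generally retains it, and the resulting TBK1/IKKε interferon response probably suppresses the transgene. Improving delivery alone would leave that brake on.

Try temporary inhibition with MRT67307. It gives about four- to fivefold more protein in human aortic endothelium, but that may not carry over to horses, so titrate it.

Set up 0, 1, 2.5 and 5 µM inhibitor at both 100 ng DNA per well (2.5 µg per million cells) and 200 ng. Work in complete medium and add the drug just ahead of the complexes. Rinse by four hours, because it will not protect against complex toxicity. **Put the same drug concentration back in the fresh medium**, as treatment ending at the rinse is ineffective. Withdraw it near 24 hours and blot near 48.

Choose the lowest doses that give a usable band in healthy cells. Before measuring uptake, check caveolin localization, count Myc-positive cells, and prepare empty-vector controls with matching DNA and drug exposure.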